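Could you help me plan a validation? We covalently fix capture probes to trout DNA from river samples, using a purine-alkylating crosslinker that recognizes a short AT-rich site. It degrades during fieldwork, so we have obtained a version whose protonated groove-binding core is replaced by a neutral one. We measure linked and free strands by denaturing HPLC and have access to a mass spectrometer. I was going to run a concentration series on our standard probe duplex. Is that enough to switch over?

Titrating on the standard duplex is the usual validation, but it assumes that this duplex remains a good substrate. It could now be among the worst.

A protonated core can hold a molecule in the electronegative AT-rich minor groove while clashing with the amino group of guanine elsewhere. Your replacement may have lost both the attraction and the exclusion. Nothing makes those changes stop at equal reactivity, so GC sites could overtake your target. This is a plausible explanation with little direct evidence behind it, and the following plan will show whether your reagent behaves that way.

1. Order a matched duplex series with only one possible site per duplex, because overlapping sites inflate yield. Introduce GC pairs singly and doubly at the center, the reacting positions and the flanks.
2. Treat every duplex with each reagent, preparing the old one fresh. This comparison matters most, so keep the duplexes you expect to fail. Use the same pH and buffer if you can.
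3. Find each reagent's best substrate and set an exposure that leaves it well short of its plateau. Calculate the linked fraction as linked peak area divided by linked plus all free-strand peak areas. Compare the order of sites within each reagent, since equal concentrations need not be equal effective doses.
4. Heat the products to release alkylated purines, cleave with piperidine, and identify the fragments by mass spectrometry. Include samples with no linked peak, which may have reacted on only one strand.
5. Measure the intact linked duplex and check its mass gain against the proposed adduct. Agreement does not rule out an isomer.

Switch over with your existing probes only if both reagents favor, reject and modify the same sites. Otherwise, treat the new compound as a different reagent and choose probes from its own ranking.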